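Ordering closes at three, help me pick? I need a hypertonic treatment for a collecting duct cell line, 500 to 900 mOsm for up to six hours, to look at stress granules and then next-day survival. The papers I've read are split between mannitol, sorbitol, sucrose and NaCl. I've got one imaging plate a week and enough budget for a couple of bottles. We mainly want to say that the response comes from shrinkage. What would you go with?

Buy mannitol and urea, and use NaCl from your shelf.

1. Mannitol is your main treatment because it stays largely outside cells. Add about 200, 400 and 600 mM to medium for 500, 700 and 900 mOsm, warming to dissolve.
2. NaCl at roughly 110, 220 and 325 mM extra tests whether a different solute gives the same response. Sugars aren't automatically gentler, and sucrose can damage endothelial cells more than salt. That varies between labs and may not apply here, so compare mannitol and NaCl at matched, measured osmolality before attributing death to shrinkage.
3. Urea, freshly made at matching osmolality, enters cells and causes only transient shrinkage. Granules with mannitol and NaCl but not urea would support your claim.

Sorbitol is better for matching published granule work, but collecting duct cells make and transport it. Sucrose works for short exposures but causes vacuoles over hours.

On the first plate, image at one and six hours, include untreated wells and confirm shrinkage. Run survival on a separate ordinary plate.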